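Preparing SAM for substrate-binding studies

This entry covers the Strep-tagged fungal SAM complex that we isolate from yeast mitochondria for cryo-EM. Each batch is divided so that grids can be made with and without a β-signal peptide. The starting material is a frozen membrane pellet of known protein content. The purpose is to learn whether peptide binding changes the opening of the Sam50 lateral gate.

Images of open gates can arise without any peptide, because extracted SAM can form inverted dimers through its barrel edges. Rejecting those particles afterward wastes sample, so reduce their formation.

1. Add 200 mM arginine to cold extraction buffer and confirm pH 8.0 before adding 2% LMNG for 1.5 hours. Early addition matters because reversal of existing dimers is unproven.
2. Retain 200 mM arginine, with 0.02% GDN, during Strep-Tactin washing and elution. It probably weakens stray contacts between complexes.
3. Gel-filter into 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN, because arginine is dispensable by this stage.
4. Concentrate to about 5–6 mg/mL and compare with an arginine-free preparation on blue-native PAGE. Enrichment is partial and must be measured.
5. Check SDS-PAGE for missing subunits and class averages for surviving dimers, since either would confuse the peptide comparison.
6. If a new construct responds poorly, shortlist additives by thermal unfolding and aggregation, then repeat these steps with each. Heat stability alone cannot show that complexes are single.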